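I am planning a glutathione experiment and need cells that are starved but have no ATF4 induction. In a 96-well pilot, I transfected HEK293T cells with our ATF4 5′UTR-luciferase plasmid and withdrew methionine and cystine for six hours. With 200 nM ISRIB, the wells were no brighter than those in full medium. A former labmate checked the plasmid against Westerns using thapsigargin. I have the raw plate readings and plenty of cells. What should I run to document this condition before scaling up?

The usual course would be to repeat the plate and cite the thapsigargin Westerns, but those validate the plasmid only for ER stress. After methionine and cystine withdrawal, luciferase can be fully suppressed by ISRIB even though the cells retain part of their ATF4 increase. Your condition may well contain induced ATF4.

The essential addition is an ATF4 Western in your starvation medium. Prepare full and depleted medium with and without ISRIB, plus a tunicamycin pair to show what a complete block looks like. Lyse everything at six hours for both assays.

Inspect the raw fold induction, since erasing a small rise proves little. Then divide the drop caused by ISRIB by the rise caused by starvation: (starved − starved with ISRIB)/(starved − fed). Do this separately for light and band intensity, provided each rise clearly exceeds replicate variation. Let the band decide how you describe the condition.

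If ATF4 persists while the tunicamycin response disappears, the drug is active. Titrate it to see whether inhibition plateaus. The mismatch has been characterized only narrowly, so no standard correction can replace your own measurement.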